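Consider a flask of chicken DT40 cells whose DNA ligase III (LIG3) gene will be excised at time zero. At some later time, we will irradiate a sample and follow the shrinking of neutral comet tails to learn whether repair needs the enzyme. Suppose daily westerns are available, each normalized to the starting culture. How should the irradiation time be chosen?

Start with what produces each signal. Let P(t) be the amount of antibody-reactive protein, and a(t) its average activity in an extract. Within their linear ranges, a blot reports B = P(t)/P(0), while a LIG3-dependent ligation assay reports

A = B × a(t)/a(0).

Thus B substitutes for A only if a stays constant. After conditional deletion in these cells, A collapses by days 2 to 3 while B remains high. The equation describes this gap without identifying its cause, which is unsettled.

The usable interval opens when A collapses and closes when apoptosis begins, around day 4. Waiting for B to approach zero uses up that interval.

To obtain A, incubate 0.5–2 µg whole-cell extract with 50 ng linearized plasmid for one hour at 25°C in ligation buffer, and compare joined products with those from diluted day 0 extract. Because results differ between labs, determine both A and B from the same extracts on days 0, 2 and 3. Expect A well below B, with joining restored by 5 ng purified LIG3β. Then irradiate for comets at t = 3 to 3.5 days.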